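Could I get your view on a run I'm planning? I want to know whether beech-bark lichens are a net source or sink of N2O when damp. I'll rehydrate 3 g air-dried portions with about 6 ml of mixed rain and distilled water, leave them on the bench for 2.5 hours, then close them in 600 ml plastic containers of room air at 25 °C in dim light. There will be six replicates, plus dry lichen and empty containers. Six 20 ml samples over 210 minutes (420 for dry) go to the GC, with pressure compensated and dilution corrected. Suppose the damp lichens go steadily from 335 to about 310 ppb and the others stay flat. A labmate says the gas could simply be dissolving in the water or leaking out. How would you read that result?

Your labmate's suggestions can both be sized from your numbers. At 25 °C, water holds about 0.6 times as much N2O per volume as the air above it, so 6 ml could take up only about 0.6% of the headspace N2O, or 2 ppb, even if it started gas-free. Yours will already be close to equilibrium with room air. Leakage pulls the contents towards the room's concentration, so it would shrink a deficit from 335 ppb and could not create one. The flat controls also argue against wall losses or a faulty dilution correction.

Closed-chamber methods were developed largely on soils, and they assume that other changes in the headspace are small relative to the N2O signal. Damp lichen has a tiny N2O flux but evaporates and respires freely, which your controls don't. Going from ordinary room humidity to saturation could dilute N2O by roughly 2%, or 6 ppb, but mostly early on, so it cannot explain a steady 25 ppb fall. CO2 may reach a few thousand ppm and can bias an electron-capture detector if poorly separated. A suitable GC setup should not produce a 7% loss that way, and a CO2-spiked standard will confirm this cheaply.

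Soil work also commonly attributes uptake to denitrification in anoxic pores. Thin thalli in air may have few of these, so that explanation doesn't automatically carry over, although the measured balance doesn't depend on it.

I would read your result as net N2O uptake by damp lichens and their associated microbes. The fall amounts to about 0.6 nmol per container, or roughly 2.5 ng N2O per gram of air-dried material per hour, somewhat less after any humidity correction. That makes them a small sink under these conditions, a few hours after rewetting, while leaving the mechanism and their year-round balance on the tree open.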